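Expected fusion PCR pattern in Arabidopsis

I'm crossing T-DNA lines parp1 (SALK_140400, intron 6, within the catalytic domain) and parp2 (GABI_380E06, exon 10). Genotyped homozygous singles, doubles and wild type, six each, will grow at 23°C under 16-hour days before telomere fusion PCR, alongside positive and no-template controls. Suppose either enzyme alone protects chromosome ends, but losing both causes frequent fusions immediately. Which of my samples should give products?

Telomere fusion PCR relies on known, distinctive subtelomeric sequences. Primers point towards the chromosome ends and face each other only when two ends have joined. Arabidopsis suits this well: most arms have unique sequence close to the telomere, the assay is established in this species, and both SALK and GABI lines have the Columbia reference background.

The junction must also be amplifiable. The assay works readily in telomerase mutants, whose ends have eroded, whereas two full-length telomeres joined head to head would form a long, difficult palindrome. This would hide immediate fusions only if nearly all retained both tracts intact. Arabidopsis telomeres are only about 2 to 5 kb long, and deprotected ends commonly undergo resection before joining, so frequent fusions should supply enough short junctions.

Another possibility is that the intronic parp1 insertion is spliced out, leaving enough enzyme to protect the double mutant. However, many kilobases of T-DNA within a gene usually disrupt its transcript even from an intron. RT-PCR across the insertion can confirm this, but loss of function is the reasonable expectation.

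Products should therefore appear in the double mutants and the positive control, probably as multiple bands or smears that vary among plants and primer pairs. Wild type and both single mutants should give little or nothing, since each retains a protective enzyme, and the no-template control should be blank. Because fusion is assumed to be immediate, first-generation double homozygotes should already be positive.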